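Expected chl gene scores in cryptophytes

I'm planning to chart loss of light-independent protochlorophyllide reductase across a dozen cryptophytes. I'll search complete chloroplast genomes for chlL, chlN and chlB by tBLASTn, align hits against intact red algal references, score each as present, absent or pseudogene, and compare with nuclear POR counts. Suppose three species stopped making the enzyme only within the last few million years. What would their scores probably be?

We're using a search designed for conserved, largely uninterrupted coding sequences, so let's check that we have them. Cryptophyte plastids descend from red algae, their chl genes are well conserved, and complete genomes remove the worry of assembly gaps. A frameshift may split a tBLASTn hit, but aligning the underlying DNA will expose it.

Could a gene look lost because it moved to the nucleus? It would need to gain expression and targeting across four plastid membranes, and these subunits are characteristically plastid encoded. That is unlikely, and our three species have stopped making the enzyme anyway.

Could decay have erased the evidence? At a rough neutral rate of 0.1 to 1% per site per million years, the sequences remain easily recognizable. Compact plastid genomes do shed useless DNA, but complete absence requires removing nearly four kilobases, whereas one frameshift or premature stop can disable a gene.

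So we'd expect mostly pseudogene scores in those three species, with recognizable hits carrying stops, frameshifts or truncations. An individual gene may still score present or already be deleted, since losing one subunit stops the enzyme and each gene decays separately. Absence of all three would be more typical of older losses.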